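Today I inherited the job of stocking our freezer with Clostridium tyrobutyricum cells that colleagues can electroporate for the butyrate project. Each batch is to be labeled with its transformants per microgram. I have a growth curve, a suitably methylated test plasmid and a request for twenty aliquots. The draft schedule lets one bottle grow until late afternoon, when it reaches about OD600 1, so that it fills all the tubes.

Filling tubes from a dense bottle could leave me with twenty poor aliquots. In C. acetobutylicum, preparations from early exponential cultures can transform far better, so I'll get my biomass from volume. That means five times the medium, harvest at OD600 0.2–0.25, two cold anaerobic washes and 10% DMSO for storage at −80°C. Reports conflict even for that species, and mine is different. Before making the stock, I'll test early, middle and late harvests with cell concentration and recovery matched, then retest a thawed aliquot.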